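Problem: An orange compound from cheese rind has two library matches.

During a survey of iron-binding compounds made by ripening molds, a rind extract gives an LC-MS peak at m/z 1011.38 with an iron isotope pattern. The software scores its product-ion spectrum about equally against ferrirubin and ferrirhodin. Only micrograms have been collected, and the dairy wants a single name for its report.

These isomers fragment similarly while they hold iron, but differently once it is gone. Rerunning the complex is therefore unlikely to break the tie.

Remedy: Heat part of the aqueous fraction with excess 8-hydroxyquinoline (60 °C, 30 minutes), wash five times with chloroform, and desalt the aqueous phase on C18. Select the iron-free [M+H]⁺ at 958.47 in positive electrospray. Acquire ion-trap spectra at 35% normalized collision energy and at settings on either side.

A prominent 828.399 among many fragments, including 716.35, indicates ferrirubin, the trans isomer. It arises when internal hydroxyornithine (130.074 Da) leaves and all three anhydromevalonyl groups stay. A simple spectrum dominated by 846.42, 734.37 and 622.32 indicates ferrirhodin, the cis isomer, which sheds those groups in steps of 112.052 Da.

If 828 is weak, suspect combined acyl and water loss (130.063 Da), which cis also shows. A resolving power near 100,000 distinguishes the two losses.

Enter the name as an MS/MS assignment. Validation is limited, so settle ambiguous patterns with authentic standards treated the same way.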